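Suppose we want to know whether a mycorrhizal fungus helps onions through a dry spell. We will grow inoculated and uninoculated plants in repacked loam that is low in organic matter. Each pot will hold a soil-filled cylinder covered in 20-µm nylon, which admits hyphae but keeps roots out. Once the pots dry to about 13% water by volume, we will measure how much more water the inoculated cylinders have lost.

Now, you might credit that whole difference as a benefit. But in drying loam, the mesh itself impedes flow, even with soil packed against both sides. Moist quartz sand, at 11–12% water, doesn't have this problem. Your fungus may only be restoring flow that undivided loam would allow anyway. So dry fungus-free cores with and without mesh at similar rates, with tensiometers 1.25 cm above and below mid-height. If mesh widens the potential difference, report depletion against both the mesh and no-mesh baselines, or call it specific to your apparatus.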